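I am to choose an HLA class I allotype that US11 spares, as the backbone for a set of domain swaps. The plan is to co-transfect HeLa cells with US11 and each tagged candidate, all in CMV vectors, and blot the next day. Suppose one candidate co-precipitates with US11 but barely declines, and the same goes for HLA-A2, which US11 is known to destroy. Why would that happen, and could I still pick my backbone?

My substrates are all driven by CMV. At such high expression, class I can bind US11 yet stay largely stable, so a sensitive allotype looks spared. The excess may swamp the degradation machinery or simply outnumber US11. That is unsettled, but less substrate addresses both.

I'll repeat at full, one-fifth and one-twentieth substrate dose, with and without fixed US11, balancing DNA with promoterless filler. Growing fractional loss would reveal masking. I'll accept a backbone only if it persists once expression per cell has fallen, HLA-A2 is degraded, and a chase shows no US11-dependent turnover of the candidate.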